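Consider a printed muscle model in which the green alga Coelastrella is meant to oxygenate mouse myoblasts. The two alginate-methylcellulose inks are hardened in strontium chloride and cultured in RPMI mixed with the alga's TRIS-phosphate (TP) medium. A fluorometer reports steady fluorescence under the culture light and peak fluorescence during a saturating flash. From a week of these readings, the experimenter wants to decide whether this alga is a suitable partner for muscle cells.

Start with the signal. Light absorbed by chlorophyll drives photochemistry, becomes heat or returns as fluorescence. Steady fluorescence, F, is measured while photochemistry takes its share. A saturating flash briefly closes that route, raising fluorescence to Fm′. The share used by photosystem II is therefore Y(II) = (Fm′ − F)/Fm′, which approaches zero as algae die.

It is tempting to read a vanishing yield as proof that the species cannot live in the medium. However, each reading reflects everything the cells have been through, including the transfer out of the crosslinker. Printed Scenedesmus can die gradually after passing directly from strontium to an RPMI blend, yet thrive in that same blend after five intervening minutes in TP. A momentary wash offers little benefit. It follows that direct transfer could make a usable alga appear unsuitable, and that a fair assessment must include the soak.

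1. Remove other causes of harm. Formulate TP with 0.75 g/L sodium nitrate and no ammonium chloride. Mix RPMI and TP 3:1, with full-strength serum, supplements and trace elements, and with 100 µg/mL ampicillin as the only antibiotic. Minimize contact between the inks.
2. Harden the prints for ten minutes in 70 mM SrCl₂.
3. Withdraw the bath, immediately immerse the prints in TP for five minutes, and then supply the blend.
4. To isolate the transfer's effect, also prepare directly transferred prints and algal prints that never leave TP.
5. Grow all three sets at 37 °C and 5% CO₂ in red light (590–660 nm) near 100 µmol photons/m²/s.
6. Because both death and recovery take time, read yield and greening on days one, four and seven. Cross-check low early values against dissolved oxygen, and check myoblast survival after each kind of transfer.

If only the directly transferred algae fail, the transfer is responsible. If both sets in the blend fail while the TP set thrives, the soak is insufficient for this alga in this medium. These controls matter because the protection is unexplained and known only for one Scenedesmus strain.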